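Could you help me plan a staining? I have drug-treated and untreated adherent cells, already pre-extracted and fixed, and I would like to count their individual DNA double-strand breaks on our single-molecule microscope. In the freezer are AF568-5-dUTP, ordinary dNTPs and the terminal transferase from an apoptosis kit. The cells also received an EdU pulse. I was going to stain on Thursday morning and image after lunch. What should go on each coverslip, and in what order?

Use five times as much dye-dUTP as natural dNTP, and start on Wednesday evening so the enzyme gets 12 hours. Apoptosis recipes, with their hour of incubation and surplus natural nucleotides, only have to label a fraction of a vast number of ends. You need as many ends as possible to carry a dye. Natural nucleotides apparently outrun the bulky analogue, leaving some tails completely unlabelled and those breaks uncounted.

Give each coverslip about 100 µL of transferase buffer containing 50 µM AF568-5-dUTP, 10 µM total dNTPs and about 4 µL of your enzyme. Leave it at 37 °C in a dark, very humid box. On Thursday, wash three times in PBS, block for half an hour, and only then do the EdU click reaction and any antibodies.

Treat this as a starting point, because its absolute detection efficiency is unknown. Try several times and dNTP levels on matched damaged coverslips, looking for background-subtracted counts to flatten while enzyme-free controls remain nearly blank. Expect some signal at replication sites even without drug, since the enzyme accepts other free 3′ ends.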